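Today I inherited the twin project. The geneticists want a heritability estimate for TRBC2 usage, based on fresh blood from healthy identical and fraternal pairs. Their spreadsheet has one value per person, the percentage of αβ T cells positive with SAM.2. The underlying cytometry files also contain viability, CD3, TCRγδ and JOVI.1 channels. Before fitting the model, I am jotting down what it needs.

Almost every healthy αβ T cell carries either TRBC1 or TRBC2. A large group with neither therefore suggests failed detection. Some TRBC2 antibodies, SAM.2 included, can miss a substantial share that changes from donor to donor, so I could end up modeling the heritability of stainability. Using only single positives as the denominator leaves part of that error.

SAM.2 does better in some hands than others, so I will check ours by plotting it against JOVI.1, the TRBC1 stain, in live CD3+TCRγδ− singlets. I want two resolved clouds, roughly 3% or fewer double negatives, and TRBC2+ values within a few points of the TRBC1-negative values.

If that fails, my first choice is new dual staining with a reagent that passes, perhaps JX1.1. If we cannot resample, I will cut at the JOVI.1 valley and model 100 × TRBC1-negative / all αβ cells for everyone with two clean peaks, calling it inferred. That is defensible only because these are healthy, unstimulated cells. A patient cohort would need both stains, given receptor-negative tumors and artifactual TRBC1-dim subsets.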